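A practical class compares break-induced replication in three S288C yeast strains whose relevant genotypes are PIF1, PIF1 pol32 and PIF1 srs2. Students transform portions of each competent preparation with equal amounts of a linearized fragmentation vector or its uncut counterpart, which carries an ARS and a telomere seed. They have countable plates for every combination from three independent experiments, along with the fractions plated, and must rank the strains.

Question 1. When is this kind of circular control unreliable?

Answer. A circle bearing a telomere seed can give few or no transformants in pif1-m2 cells, which lack most nuclear Pif1, so it misreports their competence.

Question 2. Does that concern apply to this class?

Answer. It does not. All three strains carry normal PIF1, and this type of control works in wild type, pol32 and srs2.

Question 3. How should the students rank the strains?

Answer. They should correct each count for the fraction plated, divide linear-vector colonies by uncut-vector colonies, and compare the mean ratios across experiments.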